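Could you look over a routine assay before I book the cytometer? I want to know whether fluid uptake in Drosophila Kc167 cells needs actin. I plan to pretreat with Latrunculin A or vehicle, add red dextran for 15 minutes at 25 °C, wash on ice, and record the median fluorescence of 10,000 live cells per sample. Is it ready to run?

Not yet, because you are inferring a rate of arrival from what remains at one moment. Whatever leaves beforehand goes uncounted, so groups that lose material at different speeds can't be compared fairly. Microbiologists meet this when counting bacteria inside macrophages bathed in antibiotic: a strain that often escapes alive dies outside, and is mistaken for one that the macrophages kill well.

Your bias would probably run the other way. If controls release dextran while treated cells keep it, you could wrongly conclude that actin is dispensable.

That masking happens in S2R+ cells, which expel about 40% of their load in five minutes. Latrunculin A cuts their one-minute uptake by more than half, but also inhibits exit, so longer pulses hide the defect. For Kc167 it is only a suspicion, which you can test. Give individually timed one-minute pulses of 1–2 mg/mL dextran, alongside 3, 5 and 10 minutes, keeping total drug exposure constant. Separately, load untreated cells for two hours, wash, and chase in drug or vehicle, sampling closely for five minutes. An early deficit that fades, together with slower release, would mean that both entry and exit are inhibited.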